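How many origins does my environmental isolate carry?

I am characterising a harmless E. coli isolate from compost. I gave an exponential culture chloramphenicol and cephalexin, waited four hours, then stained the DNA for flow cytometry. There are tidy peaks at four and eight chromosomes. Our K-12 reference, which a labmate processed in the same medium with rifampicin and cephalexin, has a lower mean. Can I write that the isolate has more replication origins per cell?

Best answer: Not yet, because the drugs alone could create that difference. Chloramphenicol stops translation almost immediately, but initiation carries on for longer than in rifampicin. A cell about to fire its four origins can therefore finish with eight chromosomes. Those extra rounds run to completion, so your peaks look tidy either way.

Regrow both strains and add rifampicin (300 µg/ml) together with cephalexin (36 µg/ml) during exponential growth. Incubate for about four hours. Since the isolate is new, confirm that division stops and keep sampling until the histogram has stable, discrete peaks. Then multiply each chromosome number by its fraction of cells and add the products to get mean origins.

Meanwhile, label your figure "chromosomes per cell after chloramphenicol runout". If division was blocked and the forks finished, it is an upper bound on origins, possibly about a quarter too high.

Labs disagree about this effect, and your isolate may behave differently. Check by splitting one culture between the drugs, with cephalexin in both, and taking the ratio of the means.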